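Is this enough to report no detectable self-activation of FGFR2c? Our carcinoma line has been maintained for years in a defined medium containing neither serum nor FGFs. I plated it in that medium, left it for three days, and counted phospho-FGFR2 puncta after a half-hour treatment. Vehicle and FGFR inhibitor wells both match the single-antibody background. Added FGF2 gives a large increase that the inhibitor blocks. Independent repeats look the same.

Yes, report it for those culture conditions. Such negatives can mislead when serum-grown cells are starved overnight, because their own FGF2 may drop while added FGF2 still works. That effect rests on little evidence and varies across labs and cell types, so if you use a serum-grown line later, check ligand and phosphorylation in both 10% and 0.5% serum. Your cells, however, stayed in their everyday medium. No serum was withdrawn, so withdrawal cannot have hidden a loop, and your controls support the straightforward reading.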